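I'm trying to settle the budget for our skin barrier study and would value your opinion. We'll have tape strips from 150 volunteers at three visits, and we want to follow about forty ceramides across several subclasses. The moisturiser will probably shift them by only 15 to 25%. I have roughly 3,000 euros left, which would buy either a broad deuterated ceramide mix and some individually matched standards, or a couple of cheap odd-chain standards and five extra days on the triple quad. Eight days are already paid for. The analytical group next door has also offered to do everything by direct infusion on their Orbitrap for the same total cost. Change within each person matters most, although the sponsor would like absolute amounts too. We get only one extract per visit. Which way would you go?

I'd buy the deuterated mix and matched standards, and use the eight days you have. Ceramide subclasses differ in recovery and ionisation, and tape adhesive adds variable suppression, so two odd-chain standards could leave errors as large as your effect. Skin also contains odd-chain ceramides naturally.

The time should be enough. Your 450 extracts become about 580 injections with calibrators, blanks and QCs, or six days at 15 minutes per cycle. That leaves two days for setup and repeats, so settle the method on spare strips first.

Spend roughly 2,300 euros on labelled standards, covering each main subclass before matching individual species, and the rest on unlabelled calibrants. Check that the mix includes skin subclasses such as NP, AP and EOS, since many mainly cover NS. You can then offer the sponsor absolute amounts where you have authentic calibrants and suitable internal standards, and clearly labelled estimates for the rest.

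Add the standards before extraction. Extract and run each person's three visits together, in random order, so that batch differences largely cancel. Calibration slopes can drift over several days even with matched standards, so run a curve with every plate and quantify each sample against the nearest one in time. Inject a pooled QC every ten samples, aiming for no trend and CVs below 10 to 15%. Include blank tapes, keep the site, pressure and strip number consistent, and normalise to protein removed, because sampling may be your largest source of variation. Split each extract between two glass vials and keep one at minus 80 degrees as insurance.

Extra days would win only if your method needs much more than 18 minutes per cycle and can't be shortened. Even then, I'd keep the mix and give up some individual standards. Orbitrap infusion is better for broad discovery, but adhesive background and overlapping isomers make it a gamble for small changes in irreplaceable extracts. If it still tempts you, ask the group to run six replicates of a pooled tape extract, with and without a 20% spike, before committing.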